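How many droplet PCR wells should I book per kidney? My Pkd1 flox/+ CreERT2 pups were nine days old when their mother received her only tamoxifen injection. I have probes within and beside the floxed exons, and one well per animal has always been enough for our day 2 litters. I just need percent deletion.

Day nine is the detail that matters. Measured deletion can fall much faster than pups grow, from roughly a quarter at day 2 to around 1%, which your probe ratio cannot resolve. Evidence is limited, so measure Pkd1 for each induction day yourself.

Add a calibrated recombined-junction assay and book enough wells for 100 positives, assuming 1% or less. At 1%, 100 ng contains about 170 deleted copies, though not all get read. Run it on day 2 kidneys too, since excised circles can retain your internal probe's target and hide deletion.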